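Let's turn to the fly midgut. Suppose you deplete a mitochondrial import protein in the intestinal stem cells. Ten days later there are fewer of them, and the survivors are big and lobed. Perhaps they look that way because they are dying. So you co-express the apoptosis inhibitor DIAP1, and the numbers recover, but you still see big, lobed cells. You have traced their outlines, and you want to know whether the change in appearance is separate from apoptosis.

Before you say yes, ask what DIAP1 does to an otherwise normal stem cell. It can make that cell bigger. And bigger cells tend to be more lobed, whatever their genotype. Your inhibitor could have supplied both features!

So you need four groups of the same age: control, DIAP1 only, knockdown only, and the combination. Look at areas first. Only enlargement beyond the DIAP1-only group argues for a size effect independent of apoptosis. If those two groups look alike, the question stays open.

Now for shape. Plot form factor, four pi times area over perimeter squared, against area. Keep aspect ratio beside it, because stretching also lowers the score. If shape tracks size, pick a window where the genotypes have similar areas, and compare gut medians there. Don't just subtract the DIAP1 average, since knockdown can steeper the trend.

If the combination remains as lobed as the knockdown, and more lobed than DIAP1 only, apoptosis is probably not the main driver. Try other windows, and show the unadjusted data too. The evidence for this enlargement is limited, so let your own DIAP1-only flies tell you how much occurs.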